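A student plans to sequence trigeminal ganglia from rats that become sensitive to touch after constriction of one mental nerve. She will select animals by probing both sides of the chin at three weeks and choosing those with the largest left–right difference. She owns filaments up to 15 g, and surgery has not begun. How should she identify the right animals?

Train the rats to rear and eat continuously from your fingers, then test with filaments reaching 40 g.

**1. Why feed them?**
Eating exposes the chin and stops them investigating the filament.

**2. Why is 15 g insufficient?**
Feeding rats typically withdraw at about 16–32 g, so many readings would be cut off.

**3. Which ganglia should she sequence?**
She should choose rats whose injured-side threshold fell relative to its own baseline and to shams. The uninjured side can rise after surgery, mimicking hypersensitivity. Evidence for that drift is limited, so she should plot each side separately.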